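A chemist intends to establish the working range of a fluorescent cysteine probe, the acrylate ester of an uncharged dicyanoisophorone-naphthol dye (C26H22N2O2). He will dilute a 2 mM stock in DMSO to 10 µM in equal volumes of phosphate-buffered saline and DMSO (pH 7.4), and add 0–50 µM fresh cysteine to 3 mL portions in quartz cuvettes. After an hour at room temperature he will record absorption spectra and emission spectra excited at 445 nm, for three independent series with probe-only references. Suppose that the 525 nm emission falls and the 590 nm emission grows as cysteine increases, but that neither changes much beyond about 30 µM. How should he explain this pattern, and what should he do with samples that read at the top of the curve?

The opposing changes fit the usual acrylate chemistry. Cysteine adds to the double bond, then its amine cyclises onto the ester and releases the naphthol dye. The ester's 525 nm emission falls as the free dye's 590 nm emission grows, and each probe molecule can react only once.

You might wonder why 10 µM probe needs about 30 µM cysteine, and whether cysteine is being lost to oxidation in aerated DMSO and buffer. To explain the gap alone, about two thirds would have to disappear before reacting, which is unlikely for fresh cysteine within an hour at room temperature. Ordinary kinetics is enough: near one equivalent, the reaction slows as both partners run out, so an excess is needed to approach completion in the time allowed. The plateau therefore doesn't imply 3:1 stoichiometry or a binding constant.

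An optical ceiling is the other possibility. However, 10 µM dye should give an absorbance of roughly a few tenths, which may bend the response slightly but won't flatten it, and half DMSO should keep the dye dissolved. Detector saturation at 590 nm wouldn't also stop the 525 nm band falling. The absorption spectra should confirm this by levelling off at the same point.

The explanation is that essentially all the probe has been converted by about 30 µM cysteine under these conditions. He should calibrate on the rising portion, probably up to roughly 20–25 µM, using only the range his data support and keeping time and temperature fixed. A reading at the top means only about 30 µM or more in the cuvette. He should dilute the original sample to fall mid-range, repeat with fresh 10 µM probe in the same solvent mixture, and multiply by the dilution factor. Diluting the already reacted mixture won't recover the information.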